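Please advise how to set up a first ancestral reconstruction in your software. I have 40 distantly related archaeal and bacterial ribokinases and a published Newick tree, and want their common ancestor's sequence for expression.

I'd align with MAFFT, refit the published tree's branch lengths in IQ-TREE, and reconstruct with FastML, which handles both residues and gaps. I can't tell which package you mean, but these settings should transfer.

First make the protein FASTA names match the Newick tips exactly, pruning any unused tips. Check the root, since it defines your ancestor. Ideally, add a few related sugar kinases as an outgroup. Horizontal transfer means you can't assume the root falls between archaea and bacteria, and ribokinase annotations often cover other specificities, so check for paralogues.

Align with L-INS-i, letting it build its own guide tree. Do the same if your package uses PAGAN or Clustal Omega, where even a correct guide tree can worsen the root of a divergent, gappy family. Remove fused domains and ragged ends, but keep internal columns, because you need a complete protein. Check the catalytic motifs and lid against a ribokinase structure. If they align poorly, try a structure-guided aligner such as PROMALS3D.

In IQ-TREE, fix the topology with -te and use LG+G4, then restore the root on the output tree. Give FastML that tree and the alignment, choosing LG, gamma rate variation, marginal reconstruction and maximum likelihood indels with a 0.5 cutoff. Identify your node by its descendants, and take the output that includes indel reconstruction, otherwise every column gets a residue. GRASP is a good alternative if you expand to hundreds of sequences.

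Before ordering, check that the length resembles your inputs, typically around 300 residues, and that an AlphaFold model has an intact core. An overlong ancestor usually indicates alignment or gap problems, so compare a second alignment and parsimony indels. If the mean posterior probability is below about 0.8, add homologues that break up long branches.

Order the most probable sequence plus a version carrying the second-best residue wherever its probability exceeds 0.2. Express both with a cleavable His tag, starting at 18 °C in E. coli, alongside a modern control. Include magnesium and potassium in the assay, and try several temperatures, since deep ancestors are often thermophilic.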